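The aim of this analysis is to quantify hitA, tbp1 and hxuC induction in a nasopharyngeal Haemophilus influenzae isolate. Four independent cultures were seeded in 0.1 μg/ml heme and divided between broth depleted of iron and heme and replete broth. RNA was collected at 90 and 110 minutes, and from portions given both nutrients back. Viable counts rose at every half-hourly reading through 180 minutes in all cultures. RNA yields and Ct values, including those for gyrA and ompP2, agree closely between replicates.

A low-heme seed becomes a concern when a strain tolerates the subsequent starvation poorly. The warning is a reproducible fall in viability, even a small one after harvesting, which calls earlier RNA into question. Here, growth continued for 70 minutes beyond the last depletion sample, and the replicates agree. The existing seed conditions will therefore stand, and both time points will be analyzed in the ordinary way.

For each sample, ΔCt will be the target Ct minus the gyrA Ct. For each culture and time, ΔΔCt will be the depleted ΔCt minus the matched replete ΔCt. Fold change will equal 2^(−ΔΔCt). Technical wells will be averaged first, leaving the independent culture as the unit of replication. Means and confidence intervals will be computed on the ΔΔCt scale and then converted.

We expect the three targets to increase severalfold or more and to subside in the resupplemented portions, with little movement in ompP2. The report will state the seed concentration so that later comparisons with other isolates can take it into account.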